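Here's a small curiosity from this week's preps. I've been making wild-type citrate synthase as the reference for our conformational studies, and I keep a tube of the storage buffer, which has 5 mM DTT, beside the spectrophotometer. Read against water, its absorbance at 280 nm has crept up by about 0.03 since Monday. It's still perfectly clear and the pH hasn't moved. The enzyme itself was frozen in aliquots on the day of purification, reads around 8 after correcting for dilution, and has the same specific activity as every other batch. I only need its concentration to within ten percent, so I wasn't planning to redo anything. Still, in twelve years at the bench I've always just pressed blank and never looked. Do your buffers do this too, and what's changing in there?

Yes, that's normal for DTT buffers. Dissolved oxygen slowly converts DTT to its cyclic disulfide, which absorbs near 280 nm, whereas the reduced form barely does. Trace metals, warmth and higher pH speed it along. In a 1 cm cell, a rise of 0.03 corresponds to roughly 0.1 mM oxidized DTT, or about 2% of what you added.

There's nothing to redo. Against a reading of 8, the drift is about 0.4%, and even if you read a tenfold dilution with the whole mismatch in the blank, it would be under 4%. Keep blanking against the buffer you dilute into and carry on.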